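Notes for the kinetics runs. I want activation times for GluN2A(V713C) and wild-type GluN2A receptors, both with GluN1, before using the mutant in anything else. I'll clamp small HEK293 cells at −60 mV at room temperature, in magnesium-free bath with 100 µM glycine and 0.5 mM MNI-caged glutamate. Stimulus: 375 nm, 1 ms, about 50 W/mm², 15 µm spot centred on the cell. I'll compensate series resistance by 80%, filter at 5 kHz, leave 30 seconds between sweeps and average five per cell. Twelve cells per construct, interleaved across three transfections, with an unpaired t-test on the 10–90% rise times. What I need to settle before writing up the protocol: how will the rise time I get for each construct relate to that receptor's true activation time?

Your current reflects glutamate release, binding and channel opening in sequence, so the question is whether the early steps are slow enough to hide gating. If they were, both constructs would rise alike whatever their gating rates.

Your flash delivers about 5 J/cm², or roughly 10¹⁹ photons/cm². Even with MNI's modest absorption at 375 nm and quantum yield near 0.08, that should photolyse much of the cage in the spot, giving a few hundred micromolar glutamate within the millisecond. At an association rate of roughly 10⁷ per molar per second, binding takes a few tenths of a millisecond, against a GluN2A rise of roughly 5 to 10 ms. The spot covers most of a small cell, and diffusion out of it takes tens of milliseconds, so concentration stays well above the low-micromolar EC50 throughout the rise. The mutation would need to slow binding about tenfold, or weaken potency by tens of times, to matter, which is possible but unlikely.

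The recording could also smooth the onset, but your filter contributes about 0.07 ms, and a residual 2 MΩ with 15 pF gives a time constant of 0.03 ms. Both are negligible, provided currents stay around a nanoamp or less to limit voltage error.

Your rise times should therefore closely approximate each receptor's true activation time at near-saturating glutamate and room temperature, overestimating it by a few tenths of a millisecond at most. A difference of a millisecond or more would be attributable to the receptors. You can confirm saturation by doubling the caged glutamate in a few mutant cells, but the protocol stands.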